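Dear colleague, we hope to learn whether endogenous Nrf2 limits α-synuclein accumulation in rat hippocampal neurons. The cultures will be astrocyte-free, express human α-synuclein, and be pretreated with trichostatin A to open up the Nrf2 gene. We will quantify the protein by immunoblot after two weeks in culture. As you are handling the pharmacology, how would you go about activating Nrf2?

I would begin by asking whether the stimulus has its own route to the thing being measured. If it does, and the two routes run in opposite directions, real protection can disappear in the sum.

For us, the second route would be oxidative stress from the activator, which neurons tolerate poorly and which promotes α-synuclein aggregation. An unchanged band might then cost us a good hypothesis. This may be why tBHQ can induce Nrf2 targets in de-repressed mouse cortical neurons yet fail to reduce α-synuclein, whereas the gentler CDDO-TFEA succeeds at nanomolar doses. For rat hippocampus it is only a suspicion.

To check, send me separate plates of astrocytes and neurons. I will expose both for 8 hours to tBHQ at 1, 10 and 50 µM or CDDO-TFEA at 5, 50 and 250 nM. After pairing doses that induce the Nrf2 target Srxn1 equally in astrocytes, I will compare the stress gene Jun in neurons. We should use an active dose, probably of CDDO-TFEA, that leaves Jun at baseline and neurons alive at 48 hours.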